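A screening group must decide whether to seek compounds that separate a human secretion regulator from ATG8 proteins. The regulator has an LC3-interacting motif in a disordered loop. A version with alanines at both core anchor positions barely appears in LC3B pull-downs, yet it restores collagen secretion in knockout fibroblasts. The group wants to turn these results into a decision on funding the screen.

Canceling now could discard a valid target. Roughly, total binding is the sum of six contributions:

B = Σ wᵢrᵢ.

Here wᵢ is each paralog's wild-type share and rᵢ is the fraction retained. The blot measures only LC3B's r, so B could remain high enough for normal secretion. With the shares unknown, every r must be small.

Therefore, also delete the core and C-terminal flank, tentatively −1 through +8 from the aromatic anchor, since precedent is thin. Measure both mutants against all three LC3s and all three GABARAPs. Decide using secretion from a mutant that loses every interaction.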